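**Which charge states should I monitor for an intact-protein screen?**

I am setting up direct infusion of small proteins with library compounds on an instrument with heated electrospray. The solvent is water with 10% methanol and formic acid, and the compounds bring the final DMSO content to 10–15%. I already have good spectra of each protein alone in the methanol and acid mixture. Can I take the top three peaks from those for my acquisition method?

**Best answer**

Choose your peaks from protein sprayed at the DMSO concentration your samples will actually contain. Your existing spectra may point too high in charge. People expect DMSO to add charge as it accumulates in drying droplets, but about 5–15% can do the reverse, even under denaturing acid conditions. Allow for a fall of two or three charges at the top of that range.

Collect complete envelopes at 10%, 15% and any intermediate levels you use, keeping the source settings final. For each, calculate the mean charge as Σ(zI)/ΣI, with I the intensity of charge z. Then find the three neighbouring states with the highest total, making sure the tallest peak is among them. Convert with m/z = M/z + 1.007, using the average protein mass for M. Widen the selection if the best states differ between levels.

If you cannot measure yet, centre on 0.85–0.9 times your present mean charge. Published experience is mixed, so verify that guess before screening. Finish by flushing and repeating a DMSO-free spectrum to reveal carryover.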